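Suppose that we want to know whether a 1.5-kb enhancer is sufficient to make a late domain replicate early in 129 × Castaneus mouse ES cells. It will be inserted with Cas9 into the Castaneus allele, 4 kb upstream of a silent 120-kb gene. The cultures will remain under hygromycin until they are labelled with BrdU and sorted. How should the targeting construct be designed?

Continuous selection means that two active components enter the domain and stay there, although only one is under test. Whenever an accessory can act on the readout, its contribution is liable to be credited to its companion. Transcription units sometimes advance local replication, probably as a result of elongation.

Here the accessory is the resistance gene, and the long neighbour offers any escaping polymerase a long run. An earlier domain might thus be declared proof of the enhancer's sufficiency when the marker was responsible.

The best promoter cannot be deduced from first principles. With a short hygromycin-TK transcript, mouse PGK can advance a late domain, and CAG advances it further, whereas human PGK has no detectable effect. Although this ranking comes from a single locus, human PGK seldom disturbs timing at other sites and is the best default. Its advantage depends on a short transcript: when driving a gene of around 100 kb, it too advances replication.

We therefore use sequence-verified human PGK, a 2-kb marker and a polyA signal, oriented away from the 120-kb gene. A second line receives the cassette alone at the same site. For each line, the advance is the edited allele's log2(early/late) minus its homolog's, corrected for the same difference in parental cells. The control should stay within the variation of biological replicates. Finally, we sequence nascent RNA by allele in both lines. If the enhancer increases transcription, we remove the cassette and measure again without selection before claiming an independent effect on timing.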